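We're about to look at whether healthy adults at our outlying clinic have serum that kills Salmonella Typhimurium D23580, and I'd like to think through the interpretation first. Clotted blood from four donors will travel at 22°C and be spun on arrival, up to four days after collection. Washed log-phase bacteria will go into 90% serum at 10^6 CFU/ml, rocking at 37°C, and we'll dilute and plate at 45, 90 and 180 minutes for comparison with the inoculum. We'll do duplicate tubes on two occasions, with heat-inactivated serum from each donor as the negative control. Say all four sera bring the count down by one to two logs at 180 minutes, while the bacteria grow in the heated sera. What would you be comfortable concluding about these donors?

The step I would examine first is the wait of up to four days on the clot at 22°C, because complement can deteriorate before separation. Antibody is stable over that period, though, and complement decay would reduce killing. It could make a negative result hard to interpret, but it would not create the positive one you describe. A fall of one to two logs shows that enough activity survived, which is plausible with serum at 90%.

I also considered whether something other than complement could lower the counts, such as an antibiotic a donor had taken or antibacterial material released from blood cells in transit. Common antibiotics survive the usual 56°C treatment and would suppress growth in the heated tubes too. The same argument applies to clumping by antibody. Products of ageing cells would need to be both heat-labile and potent enough to kill 90 to 99% of a smooth Salmonella in nearly neat serum, which is much less likely than ordinary complement action. Growth in each donor's own heated serum makes these explanations poor ones.

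I would be comfortable concluding that all four donors have serum that kills D23580, reducing viable counts by 90 to 99% in three hours under your conditions, through a heat-labile activity that is almost certainly complement. Antibody-dependent killing is the likeliest mechanism, although this experiment does not itself demonstrate the antibody requirement. Report the time to separation for each sample, and bear in mind that fresh serum might kill somewhat more, so I wouldn't rank donors on small differences. The finding applies to these four people and doesn't establish clinical protection or how common the activity is in the clinic's population.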